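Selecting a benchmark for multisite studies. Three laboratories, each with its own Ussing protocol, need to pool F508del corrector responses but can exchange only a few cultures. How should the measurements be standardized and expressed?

Use elexacaftor/tezacaftor with acute ivacaftor as the benchmark in every run, and express each test response as a percentage of it. A matched internal reference cancels much of the variation between protocols, and compounds are easier to share than cultures.

1. Distribute aliquots from single compound lots. A reasonable reference treatment is 3 µM of each corrector for 48 hours, refreshed daily, with matched DMSO and serum content.

2. Let sites keep their chambers and culture methods, but agree on 37 °C and one addition sequence: 100 µM amiloride, 10 µM forskolin, 1 µM ivacaftor and 20 µM CFTRinh-172. Agree on the chloride gradient too if possible, since its effect may not normalize away. Use the same phosphate concentration in both baths at every site, for example 1.24 mM K2HPO4 plus 2.4 mM KH2PO4 with KCl reduced to match, because phosphate-free salines can lower corrected F508del current. Phosphate's effect needs apical sodium, so make any gradient with sodium gluconate.

3. Run vehicle, benchmark and test treatments on the same donor, plating and day, with at least three inserts each. Use the CFTRinh-172-sensitive current as the endpoint.

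4. Calculate 100 × (test minus vehicle)/(benchmark minus vehicle) for each run. Report raw µA/cm² and resistance alongside it, and set a minimum benchmark response beforehand, because a weak denominator inflates everything.

5. Spend the limited exchange on frozen vials from one or two F508del homozygous donors at the same passage. Have every site test vehicle, benchmark and a weaker corrector, such as 3 µM lumacaftor, in three independent runs. This checks agreement at the low end of the scale.

6. Pool with a mixed model, treating site as fixed and donor and run as random. Inserts are technical replicates. If the shared cultures still disagree after normalization, estimate effects by site and report that spread with the combined result.

Percent of wild-type current is a useful secondary scale for clinical interpretation, but needs several non-CF donors per site because healthy responses vary widely. A phosphate-free bath probably understates rescue on this scale, since wild-type current doesn't fall with it, so remeasure any such values before pooling. Lumacaftor can be the better benchmark if all your candidates are weak, provided its response is well above noise.

Before starting, have all three sites analyze the same few traces. Differences in reading peaks and plateaus are the cheapest disagreement to fix.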